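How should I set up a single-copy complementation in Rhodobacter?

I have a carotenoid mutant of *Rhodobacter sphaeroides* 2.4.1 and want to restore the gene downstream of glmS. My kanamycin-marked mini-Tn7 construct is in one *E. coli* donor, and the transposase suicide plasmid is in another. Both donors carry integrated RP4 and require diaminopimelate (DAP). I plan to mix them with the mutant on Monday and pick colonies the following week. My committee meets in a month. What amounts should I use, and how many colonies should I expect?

You may get none. That three-strain mating can fail in *R. sphaeroides* even with sound constructs, so make two changes now.

First, add a fourth strain carrying an RP4 helper plasmid such as pEVS104. It looks redundant, since your donors already encode transfer functions, but it improves recovery for reasons nobody has established. Choose a DAP auxotroph so you can counterselect it.

1. Wash all four cultures and adjust each to OD600 3.
2. Combine 1 mL of recipient, 200 µL of transposase donor, 400 µL of transposon donor and 400 µL of helper.
3. Pellet at 4,000 × g, spot on antibiotic-free agar with DAP, and incubate at 30°C. Try both four hours and overnight, as these conditions are only starting points for your species.
4. Resuspend in 1 mL. Spread dilutions and the concentrated remainder on Sistrom's medium with kanamycin and no DAP. Count viable recipients on plates lacking both.
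5. Divide resistant CFU by total recipient CFU. That frequency times the recipients plated predicts future colony counts. Until you know it, run several matings and expect few colonies.

Second, given your deadline, start putting a replicating pBBR1 plasmid that constitutively expresses tnsABCD into your mutant this week. Having transposase already present helps substantially, probably because a suicide plasmid supplies it too briefly. Grow this recipient under plasmid selection, for example 25 µg/mL spectinomycin, and mate in the transposon. Then grow integrants without selection for a day and patch twenty colonies for loss of the plasmid marker. Expect roughly a third to be cured.

Confirm the junction by PCR and check expression, avoiding the *E. coli* lac promoter, which is reportedly inactive here. Compare growth with the parent too, because integrants may do slightly worse in minimal medium.

The evidence behind this advice is limited. A parallel mating without helper will show how much it matters in your strain.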